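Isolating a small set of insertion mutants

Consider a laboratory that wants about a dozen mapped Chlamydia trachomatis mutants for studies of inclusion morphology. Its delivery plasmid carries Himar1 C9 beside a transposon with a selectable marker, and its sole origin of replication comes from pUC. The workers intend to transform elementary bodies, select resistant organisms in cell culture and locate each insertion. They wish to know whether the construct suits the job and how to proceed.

The choice of enzyme depends on whether the plasmid must persist. When C9 and its transposon share a plasmid that replicates in Chlamydia, transformants of at least one strain die out over several passages under selection, even uninduced. Workflows that expand plasmid carriers before mutagenesis therefore use the intermediate enzyme E137K.

A pUC origin, however, works in E. coli and does not replicate in Chlamydia. This plasmid is present only transiently, and a useful mutant arises when the transposon moves before the DNA is lost. Immediate transposition is the purpose of the design. A weaker enzyme would offer no benefit and could make an already rare event rarer. The ordinary procedure applies.

1. Prepare the plasmid in E. coli and verify that the transposase gene and transposon ends are intact.
2. Transform elementary bodies by the laboratory's standard calcium chloride method, and infect host monolayers. Keep separate reactions apart, so that their mutants are independent. Include a reaction without DNA.
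3. Select for the transposon's marker, since the chromosomal insertion is what must be retained.
4. Passage until resistant inclusions emerge and the control without DNA has cleared. These passages expand insertion mutants, which have no need of the delivery plasmid.
5. Obtain clones by plaque purification or limiting dilution.
6. Sequence the transposon junctions, expecting insertions at TA sites, and confirm each locus by PCR with flanking primers. Verify that the backbone is absent.
7. Freeze stocks, and compare each clone's inclusions with those of the parent at matched times after infection.

DNA delivery into Chlamydia is inefficient, so some reactions will yield nothing and repeated rounds should be scheduled. That effort is reasonable for a dozen mutants. The laboratory should retain C9 and begin the transformations with its existing plasmid.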